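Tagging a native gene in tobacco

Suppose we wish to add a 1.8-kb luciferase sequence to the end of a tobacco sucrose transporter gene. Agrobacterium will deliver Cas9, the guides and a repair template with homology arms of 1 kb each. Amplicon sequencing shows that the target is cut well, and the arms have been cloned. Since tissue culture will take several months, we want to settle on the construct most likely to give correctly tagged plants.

Build the donor with a U6 promoter at each end in turn, and test both versions before starting tissue culture. In one, U6 lies outside the left arm and reads forward. In the other, it lies outside the right arm and reads backward, antisense to the insert. The familiar forward arrangement can do nothing where the reverse one raises knock-in severalfold, so testing it alone may hide the whole benefit. Early termination by polymerase III is no reason to abandon U6, because the aim is to open the duplex, which may not need a complete transcript. Retreating to a promoterless donor may leave you with no stable lines.

Make a matched promoterless donor as the reference, and flank each whole module with guide sites to release it from the T-DNA. The reporter should be in frame and contain an intron. Infiltrate leaves using identical nuclease and guides, measure activity after two days, and divide by the promoterless value. Perform at least three independent experiments and advance the best donor. Record a null result against that position and orientation only. If screening is impossible, choose the right-end reverse design.

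Consider also the staggered-cutting variant vCas9 and donor tethering. To tether, flank the donor with piggyBac terminal repeats and fuse integration-defective piggyBac transposase to the Cas9 C-terminus, since an N-terminal fusion impairs cutting. Do not expect the separate gains to multiply.

For a 95% chance of at least one knock-in at frequency p, regenerate ln(0.05)/ln(1−p) plants, or about 100 if p is 3%. Sequence both junctions from outside the arms, then check full-length insertion and segregation in progeny.

The evidence favoring the right end is narrow, and it does not distinguish position from orientation. Your locus may differ. The mechanism is also unproven, and crediting a gain to transcription would require an inactive-promoter control.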